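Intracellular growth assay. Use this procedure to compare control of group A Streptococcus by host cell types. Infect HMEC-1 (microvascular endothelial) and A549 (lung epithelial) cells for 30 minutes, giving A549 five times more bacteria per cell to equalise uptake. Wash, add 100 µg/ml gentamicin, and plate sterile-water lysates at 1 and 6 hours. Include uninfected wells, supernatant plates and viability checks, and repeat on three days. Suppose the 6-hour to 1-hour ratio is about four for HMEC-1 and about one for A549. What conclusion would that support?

The count follows bacteria that enter cells, remain protected from gentamicin, survive lysis and form colonies. Each line is divided by its own 1-hour count, so differences in uptake and consistent recovery losses largely cancel. Streptococci tolerate brief water lysis, and the supernatant plates check for extracellular survivors.

Bacteria could disappear from A549 wells if the higher inoculum damaged cells, causing detachment or admitting gentamicin. To conceal fourfold growth, however, about three quarters of the expected yield would have to be lost. Damage on that scale should show in the viability checks, provided they cover membrane integrity and attached cell number.

Immortalisation could have altered HMEC-1 defences. That limits extrapolation to normal endothelium, but it does not affect the measured comparison, and nothing here suggests that it caused the difference.

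With satisfactory controls, the result supports the conclusion that HMEC-1 cells permit net intracellular multiplication, about two doublings in five hours, whereas A549 cells hold viable numbers steady. A ratio of one could reflect arrested growth or growth balanced by killing, so it shows neither clearance nor a particular mechanism. Primary cells would be the next step towards a general claim about endothelium and epithelium.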